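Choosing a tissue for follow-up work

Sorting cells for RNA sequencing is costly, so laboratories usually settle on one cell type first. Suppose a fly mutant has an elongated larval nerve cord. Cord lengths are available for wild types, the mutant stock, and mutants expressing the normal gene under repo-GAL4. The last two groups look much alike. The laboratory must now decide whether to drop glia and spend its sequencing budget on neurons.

Glia cannot be dismissed until one more genotype is measured: mutants with the same repo-GAL4 chromosome but no rescue construct. This driver disrupts repo, and a single copy can add nearly half to a mutant cord's length, although evidence for that size is thin and your stocks may differ. Resembling the mutant stock could thus represent considerable rescue.

Subtract the rescue mean from the driver-only mutant mean and calculate a confidence interval. Clear shortening keeps glia in contention, pending confirmation with an independent driver. A narrow interval around zero favors looking elsewhere.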